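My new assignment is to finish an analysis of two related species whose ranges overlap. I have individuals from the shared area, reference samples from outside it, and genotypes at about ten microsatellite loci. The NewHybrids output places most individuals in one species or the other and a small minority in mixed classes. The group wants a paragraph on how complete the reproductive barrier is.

Writing "the barrier leaks" could invent a hybrid zone. With so few markers, coincidentally matching alleles can get roughly one pure individual in ten classed as mixed. I'll therefore generate purebred genotypes from our references, run them under identical settings, and see what proportion is misclassified. Our observed proportion has to exceed that by more than sampling error. I also want the same individuals to hold up in a two-cluster Structure run and when I change which samples are included, ideally with genome-wide SNP confirmation. Until then, their existence remains an open question.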